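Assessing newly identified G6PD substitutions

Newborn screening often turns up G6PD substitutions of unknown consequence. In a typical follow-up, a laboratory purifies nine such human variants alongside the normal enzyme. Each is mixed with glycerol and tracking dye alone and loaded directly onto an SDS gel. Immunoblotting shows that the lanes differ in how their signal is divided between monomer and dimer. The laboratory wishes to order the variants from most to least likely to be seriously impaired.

Although G6PD monomers are inactive, a lane rich in monomer is the healthy result in this procedure, known as partially native PAGE. Expect about 70% of active enzyme to run as monomer. Severe variants with impaired structural NADP+ binding form a distorted dimer that has a blocked substrate pocket, cannot build tetramers and resists dissociation. Their dimer also migrates slowly, although the link between the distortion and the slowing is inferred. Rewarding dimer survival can thus reverse the true order.

Begin with identical incubations, since buffer and ligands alter assembly. A suitable condition is 850 nM protein in 50 mM Tris (pH 7.4) with 150 mM NaCl, held at 23 °C for 30 minutes. Include wild type and, if possible, the defective control K403Q. Run the gel far enough to resolve the region around 116 kDa.

The decisive step is to measure the top, middle and bottom dimer bands individually, along with the monomer. After subtracting background, calculate:

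Band fraction = band intensity / (top + middle + bottom + monomer)

Collect at least three independent runs and compare each fraction with wild type by one-way ANOVA and Dunnett's test. Flag any variant that gains top dimer and loses monomer, even if its substitution lies far from the NADP+ site. Treat larger top fractions as worse, but only provisionally, because support for such grading is limited.

Leave variants that resemble wild type tied, and distinguish them by specific activity and thermostability. Milder deficiencies frequently give a normal lane.

Experience with this screen is mixed among laboratories, so validate it locally. Establish your own wild-type baseline, particularly if you switch to Coomassie, and check that full denaturation removes the mobility difference. Confirm flagged variants by activity and size-exclusion chromatography, as the gel does not report proportions in solution. Cross-linked samples and other proteins require their own validation.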